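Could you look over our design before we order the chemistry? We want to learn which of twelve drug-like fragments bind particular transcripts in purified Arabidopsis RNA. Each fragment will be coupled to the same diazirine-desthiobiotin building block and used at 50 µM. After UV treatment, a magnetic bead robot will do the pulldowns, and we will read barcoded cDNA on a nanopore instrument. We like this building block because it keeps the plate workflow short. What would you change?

Crosslinking data record contacts made by every part of a probe, including its purification handle. Your shared desthiobiotin arm may stick weakly to RNA, so all twelve libraries could be dominated by the same unwanted material. Neither the robot nor long reads will remove it.

Order a diazirine building block ending in a compact alkyne instead, plus a thirteenth compound with no fragment attached. Irradiate each with refolded RNA, precipitate, and only then add the handle. Use 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for an hour at 37 °C. Precipitate, denature and load the robot. Budget for losing roughly half your RNA, and keep these steps anyway.

Sequence triplicates and test each fragment against compound thirteen. Follow up by adding free fragment, which should lower a candidate's recovery while sparing unrelated transcripts. Displacement of the candidate alone says little about background.

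This advice extrapolates from one riboswitch ligand, so pilot one fragment and the blank by RT-qPCR first. The blank should bring down hardly anything.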